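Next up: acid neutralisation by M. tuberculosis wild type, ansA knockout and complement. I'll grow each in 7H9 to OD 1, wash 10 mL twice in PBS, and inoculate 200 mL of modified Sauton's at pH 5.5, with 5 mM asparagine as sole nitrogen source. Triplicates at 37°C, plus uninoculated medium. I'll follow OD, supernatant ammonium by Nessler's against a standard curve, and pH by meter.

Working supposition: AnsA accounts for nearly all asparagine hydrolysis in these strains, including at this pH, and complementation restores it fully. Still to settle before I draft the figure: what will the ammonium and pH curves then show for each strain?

Let's follow the nitrogen. We supply 5 mM asparagine, giving up to 5 mM ammonium from the amide and more if aspartate is catabolised. Growth takes roughly 3 mM nitrogen per OD unit, so we have room for a surplus. Hydrolysis alone yields ammonium aspartate and barely changes pH, but oxidising the aspartate consumes protons. We therefore expect alkalinisation, with its size set by buffering.

What else differs between our flasks? All start near OD 0.05, but the knockout loses its nitrogen supply and will have far less biomass. That difference won't cancel, although it reinforces the expected separation. It means we cannot attribute the whole gap to activity per cell. Ammonium carried over from 7H9 should be negligible after two washes and a twentyfold dilution.

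Next we compare samples with standards. Medium salts and slight asparagine breakdown in alkaline Nessler's reagent can add background, and the blank won't cancel it perfectly as asparagine is consumed. With diluted samples, prompt readings and standards made in medium, that error should be small beside a millimolar signal.

So we draw wild type and complement together, with OD and ammonium rising and pH climbing from 5.5 towards neutrality, though not necessarily reaching it. The knockout shows little growth, with ammonium and pH staying close to the uninoculated medium. We put OD alongside both curves and describe the result as AnsA-dependent growth, ammonium release and acid neutralisation on asparagine.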